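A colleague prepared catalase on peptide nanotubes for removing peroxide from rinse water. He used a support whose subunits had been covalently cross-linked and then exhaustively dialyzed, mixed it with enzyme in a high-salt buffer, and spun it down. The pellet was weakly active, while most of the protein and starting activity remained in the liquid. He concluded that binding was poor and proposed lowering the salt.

His interpretation is sound. A weak pellet can reflect inhibition when enzyme meets loose peptide monomers, as happens while tubes are growing. These tubes were locked together and dialyzed, leaving no meaningful source of monomer, and the unbound catalase still works. He should proceed with lower salt, which strengthens electrostatic attraction, at a compatible pH where enzyme and support carry opposite charges. He can then assay both fractions against a soluble catalase control and check that the bound activity withstands washing in the intended rinse water.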